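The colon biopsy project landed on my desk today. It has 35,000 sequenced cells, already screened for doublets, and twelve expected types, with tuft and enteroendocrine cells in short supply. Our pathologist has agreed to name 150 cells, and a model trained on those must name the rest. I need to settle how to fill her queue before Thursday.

With so few labels and such uneven types, her queue should hold whatever the model understands least. My instinct is to ease off to the 75th percentile of uncertainty as insurance against leftover artifacts. But on screened data, that insurance is likely to leave me below plain random sampling. Better protection is to let her veto any individual cell that looks mixed.

The first 20 or so will come from markers. I'll go round the twelve types, each time taking the unchosen cell whose mean marker expression is highest. That matters because a type absent from training may pass confidently as a relative.

Next comes a random forest using around 20 principal components. Its class probabilities give each remaining cell an entropy, H = −Σ p log₂ p. She gets the ten highest, I retrain, and we do thirteen such rounds while I count the types appearing.

I can't promise a particular gain, and this assumes her calls are dependable. Given reference labels, I'll compare held-out balanced accuracy against 150 random cells on about ten splits.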